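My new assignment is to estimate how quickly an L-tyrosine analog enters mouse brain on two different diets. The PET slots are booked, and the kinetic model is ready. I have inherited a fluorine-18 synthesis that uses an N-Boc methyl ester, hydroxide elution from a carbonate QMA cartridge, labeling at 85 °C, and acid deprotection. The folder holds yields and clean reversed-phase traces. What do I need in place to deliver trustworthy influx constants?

The tempting first move is to substitute gentle tosylate for hydroxide, prewash with bicarbonate, and start scanning. But I would probably be injecting almost equal amounts of L and D tracer. They are transported differently, so my influx constants would describe a mixture that those reversed-phase traces cannot detect.

Tosylate carries the resin's basic anions into the reaction, where this precursor readily loses its alpha proton. Bicarbonate leaves the eluate more basic than water alone would, although that pH difference is only indirect evidence about racemization.

My priority is therefore to order the N-trityl tert-butyl ester, which can keep its configuration even with hydroxide. Boc with tert-butyl would be a partial fix. If I try tosylate, I will rinse the 46 mg cartridge with only 2 mL of water.

Since the precursor ranking is just a guide, I will resolve a racemic standard by chiral HPLC, then compare precursor and product using enantiomeric excess = 100 × (S − R)/(S + R). Scanning can begin once that value survives the synthesis.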